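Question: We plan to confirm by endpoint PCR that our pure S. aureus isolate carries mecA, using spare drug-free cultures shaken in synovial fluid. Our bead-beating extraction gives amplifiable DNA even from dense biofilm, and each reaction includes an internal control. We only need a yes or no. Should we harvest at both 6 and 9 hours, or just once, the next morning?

Best answer: People will mention PCR inhibition by synovial fluid, but your internal control would reveal that. Your cultures also change form as they age, so the hour you choose selects the material you get. That matters whenever the measured property depends on form. In antibiotic testing, 5–30 µm aggregates at about 6 hours may respond differently from visible clumps at about 9. Results vary between labs, so for a killing assay you would check the timing and test both.

You are asking only whether a gene is present. Your overnight culture may well clump, but cells have the same genes however they are packed, and your extraction handles dense material. Two harvests would answer the same question twice. Collect once in the morning, pellet the whole culture, extract as usual, and run the PCR with your normal positive and negative controls.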